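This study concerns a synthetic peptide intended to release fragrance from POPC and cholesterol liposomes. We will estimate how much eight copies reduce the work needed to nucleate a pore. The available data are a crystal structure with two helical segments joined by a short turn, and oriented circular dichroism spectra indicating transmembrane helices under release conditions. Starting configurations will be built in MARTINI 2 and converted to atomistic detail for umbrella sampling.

Every residue, including those in the turn, will be assigned as helical, because the spectra describe the state we are modeling. Importing the crystal assignment would remove helical dihedral restraints at the turn and let peptides enter the pore folded into a U. Straightening can take microseconds, so these shapes would persist through the atomistic windows. They can add tens of kJ/mol to a profile that appears converged. The atomistic peptides will remain free to bend.

The coordinate ξ will be the smoothed fraction of slices in a transmembrane cylinder that contain water or phosphates. Slices will be 0.2 nm thick in MARTINI and 0.1 nm atomistically, with their number chosen to give ξ ≈ 0.2 for each flat, bare membrane.

After adsorbing peptides on one leaflet, we will pull to ξ = 0.7 over 50 ns at 30,000 kJ/mol and hold for 5 µs, a wait that matters especially with cholesterol. If no peptide lines the defect, we will restart with a target 0.025 higher. We will then advance to 1 in increments of about 0.1, holding each for 500 ns.

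Windows will be spaced by 0.05 through 0.7 and by 0.025 beyond, and equilibrated for 500 ns before backmapping. Each will run atomistically for about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 beyond. Weighted histogram analysis will exclude the first 10 ns. The entire preparation will be performed for three replicas and a peptide-free control.

We will count spanning and U-shaped peptides before and after backmapping, verify that tilts settle, and check that the profile flattens where lining begins.

Support for the helical assignment is narrow, its free energies lack experimental validation, and results elsewhere are mixed. Resources permitting, we will test its influence here with a separately reported hinged preparation. Evidence of sharp bending within pores would justify retaining the hinge.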